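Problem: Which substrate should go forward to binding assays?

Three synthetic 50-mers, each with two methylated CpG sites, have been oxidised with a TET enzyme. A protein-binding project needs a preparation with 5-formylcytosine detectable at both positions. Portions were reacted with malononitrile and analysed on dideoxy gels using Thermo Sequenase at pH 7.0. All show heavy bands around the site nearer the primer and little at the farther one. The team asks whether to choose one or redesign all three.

Repeat the sequencing with dATP lowered to 37.5 µM and dGTP raised to 150 µM before rejecting any substrate. The malononitrile adduct, MfC, takes either A or G as its partner under these conditions, and the enzyme hesitates once A is in place. A faint distant site may simply mean that few chains reached it. Treating MfC as a T and adding dATP would hide that site further.

1. Complete the mix with dCTP and dTTP, both at 75 µM. Per 10 µL tube, use 4 pmol treated DNA, 3 pmol primer and 2 U Thermo Sequenase.
2. For each substrate, set up separate ladder reactions with ddATP (1.125 µM), ddGTP (4.5 µM), ddCTP (2.25 µM) and ddTTP (3 µM). These cannot settle the choice, since both MfC and unreacted methylcytosine give ddGTP bands.
3. Set up another with 3,7-dideaza-ddATP (112.5 µM), allowing time for custom synthesis. Its recognition of MfC depends on protonation, so stay at pH 7.0. Reduce the amount if it terminates opposite T.
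4. Include a terminator-free tube, and incubate the whole set for two hours at 60 °C.
5. Examine the terminator-free lane first. If stalled strands are still prominent relative to finished ones, shift the ratio further towards dGTP, preserving each ddNTP:dNTP proportion and watching for dATP starvation. Pausing may never vanish entirely. If its origin is doubtful, identify the inserted base by mass spectrometry.
6. Advance a preparation when both sites give strong dideaza bands over that background. Regard a blank distant site as unresolved unless the surrounding ladder is legible.

Do not turn band intensities into oxidation yields. The approach is qualitative and has been used on only a few short synthetic templates, so run a known doubly modified oligo alongside to confirm that both sites can be seen. If you follow up with a C-to-T conversion assay, use that assay's own mix, because it depends on A insertion.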